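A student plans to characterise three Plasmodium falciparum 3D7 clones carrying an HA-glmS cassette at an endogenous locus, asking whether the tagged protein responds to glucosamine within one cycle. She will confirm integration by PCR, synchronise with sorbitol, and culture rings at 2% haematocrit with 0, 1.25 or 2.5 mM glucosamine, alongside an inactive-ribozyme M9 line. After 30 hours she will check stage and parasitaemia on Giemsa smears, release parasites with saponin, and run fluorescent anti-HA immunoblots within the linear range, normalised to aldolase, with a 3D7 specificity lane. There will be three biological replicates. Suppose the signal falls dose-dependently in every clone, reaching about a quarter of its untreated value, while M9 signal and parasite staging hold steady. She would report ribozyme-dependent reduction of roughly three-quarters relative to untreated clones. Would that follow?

A falling HA signal could arise without ribozyme cleavage if glucosamine slowed development, leaving treated parasites too young to have made much of a stage-dependent protein. Smears can miss a delay of a few hours, so they would not settle this alone. However, the M9 line receives the same doses and should suffer the same delay, and its signal holds steady. A sensitivity peculiar to one clone is also unlikely when all three respond alike.

The measurement itself deserves a look. Normalising to aldolase would exaggerate the reduction if glucosamine raised aldolase levels, but that would lower the M9 ratio too. Saponin releases soluble proteins from the host cell and parasitophorous vacuole, so an exported target could be underrepresented in the pellet. Nothing here suggests such a target, and to mimic knockdown the loss would have to increase with glucosamine only when the ribozyme is active. The 3D7 lane establishes band specificity, while fluorescent detection within the linear range makes a fourfold difference credible.

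What the dose series cannot reveal is any loss already present without added glucosamine. The tag or altered untranslated region may change expression, and the parasite's own glucosamine-6-phosphate may cause some basal cleavage. Untreated clones could therefore contain less protein than wild-type parasites. That would matter if she claimed a quarter of the native level, but her stated comparison is with untreated clones. Likewise, protein made before treatment may contribute to the remaining signal, which affects inferences about cleavage efficiency without altering the measured reduction at 30 hours. She is making no claim about function or essentiality.

I am confident that her reading would follow from those results, and the risk of an artefact producing the whole pattern is low. She should go ahead as planned and report a ribozyme-dependent reduction of roughly three-quarters relative to untreated clones under the conditions tested.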